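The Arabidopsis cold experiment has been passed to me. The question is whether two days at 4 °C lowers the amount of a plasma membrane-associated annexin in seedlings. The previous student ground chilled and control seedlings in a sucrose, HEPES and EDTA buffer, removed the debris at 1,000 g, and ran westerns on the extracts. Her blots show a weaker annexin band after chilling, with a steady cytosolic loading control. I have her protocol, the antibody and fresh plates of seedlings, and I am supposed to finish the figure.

I see no detergent in that recipe, so the debris could have included membrane with annexin still bound. Her blots tell me how much stayed in suspension. If chilling makes more of it sediment, the band could drop by something like half without the plant losing any. The cytosolic control would stay level, and running her protocol again would only reproduce the ambiguity.

My priority is a true total. I will grind matched frozen seedlings, boil the powder in SDS sample buffer and load it without clearing.

Alongside that, I will make her extract, keep an unspun aliquot, and immediately centrifuge the rest at the same 1,000 g. I need to look at the homogenates under the microscope, since chilled tissue might grind differently and unbroken pieces would carry annexin down. Each pellet gets resuspended to the volume of the liquid I took off it. I will boil both fractions in sample buffer and run the same volume of each. Adjusting them to equal protein would destroy the proportion I am after.

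From the pellet band P and supernatant band S, I get p = P/(P + S). If P + S is far from the equivalent unspun aliquot, I have a recovery problem to fix first. Assuming the loading control splits the same way in both groups, her cold-to-control ratio should come out as my total ratio × (1 − p_cold)/(1 − p_control).

A reduced total with unchanged p would support her reading. An intact total with higher p would make this a figure about redistribution, and I could get a mixture. For a shift, I would image against a plasma membrane marker before claiming recruitment, as aggregates also pellet. I could resolve lighter membranes with progressively harder spins, matched volumes and compartment markers.

I have no evidence yet about how this annexin sediments, so I will use three separate sowings. Transcript measurements can wait until the total has been shown to change.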